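A newborn yeast cell gains volume before committing to division, and a small gain is often taken to mean that it lacks a brake. But gain depends on growth rate as well as waiting time, so a slow grower with normal timing looks hasty.

In balls of cultured tumour cells, the dye LysoTracker Deep Red might be read as reporting stress. Its total glow, however, follows the amount of living tissue, so large untreated balls outshine drugged ones. Each readout has a second input that can decide the ranking.

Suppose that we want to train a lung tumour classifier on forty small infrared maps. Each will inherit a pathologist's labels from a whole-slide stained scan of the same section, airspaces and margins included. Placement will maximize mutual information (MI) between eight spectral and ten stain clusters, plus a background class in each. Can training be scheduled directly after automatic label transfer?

The schedule trusts a contest among windows of differing composition. If composition itself contributes to the score, the winner need not be the best match.

| Case | Score | Intended meaning | Second input |
|---|---|---|---|
| Yeast | Volume gain | Waiting time | Growth rate |
| Tumour cells | Total glow | Stress | Living bulk |
| Placement | MI | Same anatomy | Glass mixed with tissue |

MI is blind to what labels mean, so a tumour cluster that lines up with an airspace counts as agreement. Maps can be drawn to background-rich sites despite the separate class, and the classifier would then learn wrong labels.

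Put corrected placement and a review ahead of training. Identify background from raw absorbance, before scattering correction, and from near-white stain pixels after subtracting the glass colour. Then maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25. The fraction m is background in just one image, and b is background in both; the last term is zero if b is. This charges modestly for tissue–background pairs without dictating which tissue clusters correspond. Release labels once overlays agree, m is low and positions hold for α from 0.2 to 0.4.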